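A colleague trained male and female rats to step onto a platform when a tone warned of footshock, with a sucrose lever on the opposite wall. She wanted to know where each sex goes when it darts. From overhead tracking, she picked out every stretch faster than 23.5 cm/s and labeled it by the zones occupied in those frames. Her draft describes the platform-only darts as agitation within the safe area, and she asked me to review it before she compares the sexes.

Those labels cannot show that a rat stayed on the platform. A rat accelerates before crossing the threshold and brakes after falling below it, and 300 ms at 23.5 cm/s covers only about 7 cm. A run from the lever can therefore be scored as platform-only. If the sexes reach top speed at different points, identical routes can even produce a sex difference.

I asked her to relabel every dart using the track from 1 s before onset to 1 s after offset, as platform, lever, both or neither. She should compare the sexes under both labelings, allowing for repeated darts within rats, and report the two together. Counts, speeds and durations still come from the original darts. Any claim of running to safety also needs the order of visits.

One second is only a starting value, so she should check it against video and repeat with 0.5 and 2 s. Because longer windows touch more zones anyway, she also needs equally long dart-free windows matched for rat, tone period and starting zone.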